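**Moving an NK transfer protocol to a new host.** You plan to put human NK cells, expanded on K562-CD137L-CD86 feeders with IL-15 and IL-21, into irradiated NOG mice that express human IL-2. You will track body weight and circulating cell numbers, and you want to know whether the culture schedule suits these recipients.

In NOG-IL-15 mice, harvesting straight from cytokines causes sometimes drastic weight loss within two days. Washing and resting the cells cytokine-free for the final 2–4 days prevents it.

For your host, first irradiate three small groups identically. Give them vehicle, rested cells or unrested cells, using one donor and equal washing. Record weights at baseline and daily for three days or more, applying humane endpoints. Make resting standard if weight falls only with unrested cells and the rested ones persist. If every group maintains weight, use either schedule for that donor.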